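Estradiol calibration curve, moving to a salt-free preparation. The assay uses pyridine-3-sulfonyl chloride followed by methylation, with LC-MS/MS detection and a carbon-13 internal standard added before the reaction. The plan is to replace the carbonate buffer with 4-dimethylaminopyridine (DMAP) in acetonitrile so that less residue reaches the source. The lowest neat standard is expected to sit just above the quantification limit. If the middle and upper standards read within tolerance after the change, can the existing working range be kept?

Approving the range from those readings would overstate the assay's sensitivity. With pyridine-3-sulfonyl chloride, using DMAP in place of carbonate costs more than half the estradiol signal. With dansyl chloride, it costs about a third. The co-derivatized internal standard shrinks along with the analyte, so concentrations still look correct. At constant noise, however, half the signal means twice the quantification limit, and a marginal bottom standard will fall below it.

The cause is unknown. Removing the aqueous buffer also changes the solvent, which could contribute.

The fix is to use quinuclidine in acetonitrile, which gives about the same signal as carbonate without inorganic salts. These conditions work, although they may not be optimal.

1. Dry each standard together with its internal standard.
2. Add 20 µL of pyridine-3-sulfonyl chloride at 2 mg/mL in acetonitrile.
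3. Add 20 µL of quinuclidine at 1 mg/mL in acetonitrile.
4. Heat at 60 °C for 15 minutes and evaporate the solvent.
5. Add 500 µL of 20% (v/v) methyl iodide in acetonitrile to form the permanently charged derivative. Heat at 80 °C for 30 minutes and dry under nitrogen at 40 °C.
6. Dissolve in 40 µL of mobile phase and inject 10 µL.

This remedy is established for estradiol standards. Before extending this reagent to extracts, derivatize equal amounts with quinuclidine and with buffer, and compare absolute peak areas. Should quinuclidine fall short, try more base or longer heating first, then look for ion suppression by post-column infusion.

Leave DMAP in any estradiol procedure that uses the aryl fluoride MPDNP-F, where it gives slightly more signal than quinuclidine. For this curve, change the base to quinuclidine and run the full set of standards.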